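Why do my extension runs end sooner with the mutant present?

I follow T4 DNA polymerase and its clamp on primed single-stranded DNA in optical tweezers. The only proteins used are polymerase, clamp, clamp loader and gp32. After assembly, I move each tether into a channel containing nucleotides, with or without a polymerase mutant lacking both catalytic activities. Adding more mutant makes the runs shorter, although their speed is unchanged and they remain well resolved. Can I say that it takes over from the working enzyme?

A hasty report would go wrong by counting every stop as a takeover, since some runs end spontaneously. Allow for that baseline and your reading is sound.

Inactive polymerase becomes a misleading probe at a fork where a helicase binds polymerases. There it may steady the helicase while leaving the working enzyme in place, which lengthens runs and can conceal displacement. Your protein list contains no helicase, so you can use the ordinary competition analysis.

At each mutant concentration c, fit the uninterrupted run lengths to an exponential, leaving out bins below your resolution. Divide the speed v by the fitted length L to get a stopping rate. Then fit v/L = k₀ + k_ex·c, keeping k₀ constant. The intercept is the spontaneous stopping rate, and the slope is the displacement rate constant.

A mutant that merely occupied abandoned primers could not make runs shorter than those in your polymerase-free channel, because they would already have ended. You can therefore report that the mutant displaces the working polymerase from the primer over the range tested.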